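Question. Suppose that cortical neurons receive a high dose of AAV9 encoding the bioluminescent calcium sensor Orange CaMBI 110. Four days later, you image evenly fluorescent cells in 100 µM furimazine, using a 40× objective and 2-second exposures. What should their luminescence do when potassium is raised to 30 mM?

Model answer. The cells are heavily loaded with a protein that can stick to itself, and such materials sometimes do less as their amount grows. A greasy antibacterial peptide, for example, can clear bacteria from agar at a low dose and, for unknown reasons, fail at a high one.

For this sensor, the loss comes with visible clumps, which can be widespread by day 5 and mark dim, unresponsive cells. These neurons, however, are at day 4 and fluoresce evenly, which is the condition in which the sensor works.

The ordinary prediction therefore holds. Depolarization admits calcium, and the cells should brighten modestly above a baseline that decays as substrate is consumed. Record as planned, and express each response relative to the baseline fitted to unstimulated frames.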